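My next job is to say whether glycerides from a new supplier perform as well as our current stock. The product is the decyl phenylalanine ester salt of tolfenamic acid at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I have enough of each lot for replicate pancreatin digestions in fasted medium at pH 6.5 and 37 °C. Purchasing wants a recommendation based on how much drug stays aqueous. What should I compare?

The usual comparison uses pre-enzyme and 60-minute values, but those could match while the lots differ in between. In this vehicle, the salt moves into dense oil and some precipitate within minutes of enzyme addition, then mostly returns to the aqueous phase by an hour.

Why does it fall? There may be too little surfactant to solubilise the formulation and its digestion products. Or drug-rich droplets may just become dense or coarse enough to spin down, making the dip partly a product of centrifugation. I needn't settle that, because either way I need early samples, handled identically for both lots.

I'll sample each replicate just before enzyme and at 5, 15 and 60 minutes, inhibiting lipase at once. Every tube gets 9,800 g for 15 minutes at 37 °C, and I'll keep the oil above the pellet out of the aqueous portion. After correcting for dilution, I'll look for early values clearly below both ends. My recommendation to purchasing will rest on how the lots compare at all four times.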